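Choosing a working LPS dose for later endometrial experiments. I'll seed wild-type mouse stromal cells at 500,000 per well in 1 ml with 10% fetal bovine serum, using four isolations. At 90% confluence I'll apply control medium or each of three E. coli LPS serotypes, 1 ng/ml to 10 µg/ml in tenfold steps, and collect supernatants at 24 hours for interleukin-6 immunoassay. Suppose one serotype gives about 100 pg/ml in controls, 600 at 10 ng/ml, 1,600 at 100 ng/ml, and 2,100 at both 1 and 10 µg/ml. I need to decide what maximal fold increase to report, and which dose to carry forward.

If the chosen dose later proved wrong despite normal controls, the likeliest explanation would be a false plateau, which untreated wells cannot reveal.

One route is toxicity, with fewer surviving cells offsetting greater secretion per cell. That would require losses to balance stimulation almost exactly across a tenfold dose range. Stromal cells in serum generally tolerate these LPS doses for 24 hours, and interleukin-6 is made on demand, so leakage from dying cells would not explain the rise. Substantial distortion is unlikely.

Another route is immunoassay saturation, since 2,100 pg/ml exceeds the top standard of some kits. The lower doses provide a check. The increases above baseline are 500 and 1,500 pg/ml at 10 and 100 ng/ml. A simple saturating curve through those two points has a half-maximal dose near 30 ng/ml and predicts a total plateau of roughly 2,000 to 2,100 pg/ml. The observed ceiling is therefore where the rising portion predicts, with no sign of clipping. Any samples above the standard range should be diluted as usual.

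The maximal response to report is about 21-fold over control, calculated as 2,100 divided by 100, for this serotype at 24 hours. Carry forward 1 µg/ml, the lowest tested dose giving the full response. A dose of 10 µg/ml adds nothing, while 100 ng/ml gives 16-fold and is preferable only if later experiments need a submaximal stimulus.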